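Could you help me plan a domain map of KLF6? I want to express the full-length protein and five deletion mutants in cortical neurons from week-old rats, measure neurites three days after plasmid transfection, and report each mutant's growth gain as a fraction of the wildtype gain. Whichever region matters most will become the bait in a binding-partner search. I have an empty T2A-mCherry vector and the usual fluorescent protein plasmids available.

Most people would drop all six inserts in front of T2A-mCherry. That would shrink your denominator. Untagged KLF6 lengthens these neurons' neurites by about a third, whereas the linked form is weaker, for unknown reasons, and can seem inactive. Plan on most of the gain disappearing, though that figure is thinly supported. You could then struggle to tell a dead mutant from wildtype.

Clone everything untagged in one CMV backbone. Cotransfect one part EGFP plasmid with four parts test plasmid, and include an EBFP control matched for backbone and total DNA. Your neuron age and timing are fine. Confirm overexpression in green cells by immunostaining, checking that each deletion retains the antibody's epitope.

Once wildtype clearly beats EBFP, calculate (mutant − EBFP) / (wildtype − EBFP) from the mean lengths.

Should you later need a linked version, test it beside its own untagged form and EBFP, even if a related construct works. Keep it only if it beats EBFP and matches the untagged form with adequate precision. Choose your bait from the untagged series.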